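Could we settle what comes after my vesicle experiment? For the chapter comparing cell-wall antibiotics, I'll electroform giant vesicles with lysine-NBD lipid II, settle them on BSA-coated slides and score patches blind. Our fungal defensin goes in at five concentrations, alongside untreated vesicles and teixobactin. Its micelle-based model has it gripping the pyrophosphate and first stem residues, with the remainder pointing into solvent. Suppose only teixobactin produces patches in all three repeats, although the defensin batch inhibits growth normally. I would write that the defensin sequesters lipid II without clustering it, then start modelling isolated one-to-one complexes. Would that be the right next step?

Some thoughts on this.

With teixobactin making patches and the defensin still inhibiting growth, the natural inference is binding without clustering. Five concentrations and three blind repeats make a missed dose or scoring bias less likely, and the positive control argues against ruined lipid II or a serious problem with the BSA surface.

Suppose, though, that the defensin does cluster its natural target. How would this experiment miss it? Growth inhibition tests unmodified lipid II, whereas the vesicles carry NBD on the stem lysine. Teixobactin mainly recognizes the pyrophosphate and first sugar, so its tolerance of that label says little about a defensin that reaches into the stem. Attaching NBD adds bulk and removes the side chain's positive charge, close to the proposed binding site.

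The model puts that lysine in solvent, which sounds reassuring. However, a single complex in a micelle cannot show contacts between neighbouring complexes on a bilayer. An apparently free residue could lie exactly where the next defensin packs, so the label might prevent assembly even while allowing binding. Indeed, uniform fluorescence would not establish binding at all, leaving even sequestration unsupported.

There is also the matter of scale. Small oligomers or an evenly spread carpet would look uniform by light microscopy, and teixobactin only demonstrates that large patches are detectable. I cannot tell whether this defensin clusters, but I consider a false negative a substantial risk, and I am sure these images would not establish stoichiometry.

I would therefore postpone the one-to-one modelling and write only that the defensin produced no resolvable patches with lysine-NBD lipid II. The next experiment should be atomic force microscopy on supported bilayers containing unlabelled lipid II, in buffer with physiological divalent cations, alongside bilayers lacking lipid II. Isolated complexes become a reasonable model if that shows target-dependent binding without larger assemblies.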